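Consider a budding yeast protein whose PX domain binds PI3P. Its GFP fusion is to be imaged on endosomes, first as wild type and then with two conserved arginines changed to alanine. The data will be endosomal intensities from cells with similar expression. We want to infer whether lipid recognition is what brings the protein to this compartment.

Endosomal intensity results from all the interactions that hold a protein there. Write it as I = f(L, P), where L is lipid binding and P is association with any protein partner.

The wild type gives f(L, P), and the double mutant gives f(L′, P′). Their difference can be assigned to lipid alone only if P is unchanged, which the images cannot establish.

That condition fails for human TKS5 in cells overexpressing MT1-MMP. R42A eliminates lipid-strip binding while sparing MT1-MMP association and most recruitment. R93A spares most strip binding while eliminating association and recruitment. Whether a yeast domain divides its functions this way is open.

It follows that L and P must be measured separately. Make each single mutant, and assay all four variants for purified-domain lipid binding, co-immunoprecipitation with candidate partners and endosomal intensity. If L is lost and P remains, the change in I points to the lipid's contribution. If L remains and I collapses, look for a partner. Accept two inputs when acute lipid depletion and partner disruption agree with the mutants.

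Two constructs can show only that an intact domain is needed, so build all four before assigning a cause.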